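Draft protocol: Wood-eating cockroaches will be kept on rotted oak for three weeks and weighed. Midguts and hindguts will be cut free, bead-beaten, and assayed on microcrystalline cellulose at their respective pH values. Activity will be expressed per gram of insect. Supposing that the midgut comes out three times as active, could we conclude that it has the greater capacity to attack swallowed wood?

Comments: The claim concerns one space, the gut cavity, but the sample includes the tissue around it. When adjoining compartments share a tube, the contents of both get assigned to the one of interest. Cell biologists meet this when small vesicles remain in a cytosol preparation, and their sealed cargo passes for free protein.

Here the extra cargo would be enzymes in the gut wall, which may never meet a wood particle. In one beetle, these put the midgut ahead although the contents favour the hindgut. In at least one termite, however, midgut cellulase is mostly luminal, so for cockroaches inflation is only a suspicion. A threefold lead would leave your question open, and dividing by body mass wouldn't help. Assay the contents apart from the wall:

1. Open each segment, and the peritrophic membrane enclosing the midgut's food, in about 100 µL of cold buffer at its luminal pH.
2. Rinse out the fluid and all particles without scraping, and tube the wall separately.
3. Disrupt, centrifuge, and assay both the supernatants and mild detergent extracts of the pellets.
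4. Rank the regions by luminal totals, reporting walls separately.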